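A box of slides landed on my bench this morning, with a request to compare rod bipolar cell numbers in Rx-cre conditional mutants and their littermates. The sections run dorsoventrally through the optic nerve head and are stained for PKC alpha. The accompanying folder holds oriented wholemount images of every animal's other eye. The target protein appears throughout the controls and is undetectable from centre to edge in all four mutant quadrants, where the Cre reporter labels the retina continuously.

Can I use sections cut in this direction? With Rx-cre, the concern would be deletion that is complete in nasal retina and mosaic elsewhere. In that case a dorsoventral section includes cells that kept the gene, and the loss looks smaller than it is. I would then want nasotemporal sections or wholemount counts, a separate nasal result, and a check for protein in the remaining cells.

The folder answers the question. In these very animals, dorsal and ventral retina are as thoroughly deleted as nasal retina, and the antibody and reporter agree. There is no better region for the sections to have missed, so the slides will serve as they are.

I will have the labels coded, choose fields at the same distances from the nerve head in both genotypes, and count PKC alpha-positive bipolar cell bodies per unit length of retina. Sections will be averaged to give one value per mouse. If numbers are down, I will verify that with an independent marker and report the reduction as the effect of deleting the gene.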